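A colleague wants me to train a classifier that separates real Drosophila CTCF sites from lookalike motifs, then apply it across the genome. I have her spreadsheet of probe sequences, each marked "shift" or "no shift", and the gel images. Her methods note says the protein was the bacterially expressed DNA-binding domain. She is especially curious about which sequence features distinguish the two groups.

Before fitting anything, I must get the "no shift" probes retested with full-length GST-CTCF, which can be purified in active form from E. coli. The eleven fingers alone can overlook authentic sites, so my classifier might simply learn that fragment's limitations. There is no dependable error rate to adjust by, so those rows become "unknown" for now. Probes that shift with intact protein and clean controls will join the positives. Only those unmoved throughout a titration that shifts a known site will become training negatives. Even then, I'll be predicting binding in vitro.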